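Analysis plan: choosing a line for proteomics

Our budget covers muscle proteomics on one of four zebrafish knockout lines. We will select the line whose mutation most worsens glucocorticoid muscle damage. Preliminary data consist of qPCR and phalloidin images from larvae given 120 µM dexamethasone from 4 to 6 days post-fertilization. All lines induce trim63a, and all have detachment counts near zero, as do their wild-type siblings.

The existing images will not determine the selection. Sedentary larvae probably put too little strain on weakened fibers to detach them, so ranking these counts would mostly rank noise.

Selection will use new larvae held awake at 39 °C for 1 hour after treatment to stimulate swimming, then anesthetized and promptly fixed. Each genotype will have drug and vehicle groups, both heated and kept at 28.5 °C, with at least 20 larvae per group across three independent experiments. Because these settings have little validation, a pilot must first show mild damage in treated wild types and almost none with vehicle.

A blinded scorer will classify larvae as having 0, 1–6, or 7 or more detached fibers. Each knockout will be compared with its siblings by chi-square test, or an exact test if counts are sparse.

We will advance the line with the largest reproducible excess of drug-dependent detachment under heat. Damage in heated vehicle groups will count as drug-independent fragility. Deaths will be reported, and lines that swim poorly during heating will be considered unresolved.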